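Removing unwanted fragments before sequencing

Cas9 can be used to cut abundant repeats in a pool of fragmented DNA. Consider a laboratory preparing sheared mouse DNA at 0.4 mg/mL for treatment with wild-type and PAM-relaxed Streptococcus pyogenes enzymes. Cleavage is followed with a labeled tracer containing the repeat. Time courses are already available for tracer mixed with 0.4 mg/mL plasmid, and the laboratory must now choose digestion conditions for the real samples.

Begin by varying the amount of sheared mouse DNA, for example 0, 0.01, 0.05, 0.2 and 0.4 mg/mL. At each level, follow the fraction of total tracer cleaved from seconds to two hours, fitting both amplitude and rate. Select an input that gives adequate final cleavage. Matching plasmid by mass is unreliable, because genomic fragments can leave most targets uncut by wild-type despite a similar fast-phase rate, and can silence relaxed variants altogether. The size of this effect is known for few DNA sources and must be measured in the material at hand.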